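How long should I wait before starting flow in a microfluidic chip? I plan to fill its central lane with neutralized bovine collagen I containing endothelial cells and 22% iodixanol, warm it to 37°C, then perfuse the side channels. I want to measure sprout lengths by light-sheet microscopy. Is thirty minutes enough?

The iodixanol in your filling mix is the catch. Cell-free bovine collagen stays liquid through that incubation with only 3%, so expect yours to wash out. Covalently crosslinked resins can set with it present, but for native collagen, load without it and warm until set. Then try supplying isotonic 22% iodixanol through the side channels, keeping it there during imaging. Use a spare chip first, and proceed once its gel holds like an untreated one throughout your imaging period, with viable, spreading cells.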